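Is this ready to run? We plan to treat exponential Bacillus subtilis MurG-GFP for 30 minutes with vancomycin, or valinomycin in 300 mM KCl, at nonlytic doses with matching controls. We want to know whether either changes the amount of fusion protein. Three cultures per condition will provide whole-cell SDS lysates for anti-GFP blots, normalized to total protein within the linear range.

Best answer: These treatments move a membrane marker, and different causes of movement can look alike. That misleads when location is used to infer mechanism. Valinomycin clusters fluid domains, leaving MurG in large foci beside surviving small ones, while vancomycin gives large foci without the small ones. A microscopist counting only large foci would confuse them.

Your MurG will probably rearrange too, but you are measuring abundance in whole-cell lysates. A molecule contributes to the same band whether it came from a large focus, a small one or the cytosol. Run the blots as planned, and compare each normalized band with its matching control.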